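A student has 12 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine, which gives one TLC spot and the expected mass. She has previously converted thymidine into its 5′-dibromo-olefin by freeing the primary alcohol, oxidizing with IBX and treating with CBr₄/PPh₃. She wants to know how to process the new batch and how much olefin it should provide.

This substrate combines a 2′-fluorine with a free uracil NH. Fluorine favors a C3′-endo sugar, which may bring the base within reach of the new 5′-aldehyde. That mechanism is unproven, but the thymidine sequence can give mostly polar material that further heating will not convert.

Isolated yield reflects the fraction of alcohol oxidized, multiplied by the fractions escaping side reactions, olefinating and surviving purification. If little escapes, improving the other factors achieves little. It follows that the base must be protected before oxidation. Because benzoyl chloride also esterifies alcohols, protection must precede detritylation too.

She should therefore benzoylate N3 with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature. After workup, she can detritylate with 3% trichloroacetic acid and triethylsilane in dichloromethane, purify, confirm that the NH signal is absent, and apply her oxidation and olefination.

About two thirds comes through the first pair of steps and about half through the second. Her 12 mmol should thus provide roughly 4 mmol.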